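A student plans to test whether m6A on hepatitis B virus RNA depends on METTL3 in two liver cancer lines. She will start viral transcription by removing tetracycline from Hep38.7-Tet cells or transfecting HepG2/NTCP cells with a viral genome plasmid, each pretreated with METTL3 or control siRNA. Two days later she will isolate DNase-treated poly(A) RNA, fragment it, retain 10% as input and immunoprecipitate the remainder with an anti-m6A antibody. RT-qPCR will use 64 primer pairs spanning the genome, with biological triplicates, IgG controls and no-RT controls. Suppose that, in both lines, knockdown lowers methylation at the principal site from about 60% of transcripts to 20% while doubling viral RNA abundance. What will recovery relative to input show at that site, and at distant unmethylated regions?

Let's put 100 viral transcripts in the control sample, with 60 methylated. After knockdown we have 200, with 40 methylated. The precipitated amount falls to two thirds while the input doubles, so recovery relative to input falls to one third. That holds if the antibody captures a similar fraction of methylated fragments in both samples.

Could we run out of antibody? Host RNA supplies most of the competing m6A, and knockdown reduces that too, so a saturated antibody could hide the fall. As a rough estimate, 2 µg of poly(A) RNA is 3 pmol of transcripts carrying about 10 pmol of m6A. A typical 5 µg of antibody offers about 65 pmol of sites. We have reasonable headroom, and doubling a minor viral component barely touches it. Nor should 64 primer pairs exhaust our template: even at 0.1% viral RNA, we start with about two billion copies.

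Could distant regions ride along with the methylated site? On intact transcripts of up to 3.5 kb they would, but we fragment first. With typical pieces of 100 to 200 nucleotides, only neighbouring amplicons share the signal. Our primer pairs average about 50 bases apart, so we expect a peak several amplicons wide. Viral or plasmid DNA could inflate the input, but it would have to rival the cDNA after both poly(A) selection and DNase, and the no-RT controls would show that.

In both lines, then, we expect recovery at the principal site to fall to roughly one third of control, after correcting for the 10:90 split. At an illustrative capture efficiency of 30%, we would see 18% fall to 6%, with background softening the ratio slightly. Distant unmethylated regions should stay low, near the IgG background, and essentially unchanged, because doubling the RNA doubles both their input and their nonspecific carryover.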